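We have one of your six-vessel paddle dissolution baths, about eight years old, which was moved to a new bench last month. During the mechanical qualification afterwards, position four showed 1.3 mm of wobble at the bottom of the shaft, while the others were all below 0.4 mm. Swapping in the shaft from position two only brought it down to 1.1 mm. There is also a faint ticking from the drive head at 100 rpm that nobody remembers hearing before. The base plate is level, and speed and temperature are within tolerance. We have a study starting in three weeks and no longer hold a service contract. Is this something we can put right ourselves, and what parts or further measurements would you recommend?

Probably yes, if the fault is in the shaft clamp or belt, but my best bet is a worn or knocked spindle bearing at position four, which needs a competent technician. The wobble stayed with the position, largely clearing the shaft, and the ticking fits a bearing. Both readings exceed the usual 1.0 mm limit, so keep that position out of use.

Unplug the bath before removing the cover, and compare each check with a good position:

1. Clean and reseat the chuck or collet, looking for burrs and cracks. If it is removable, swap it with position two and replace it if the wobble follows.
2. Rock and turn the spindle by hand, with the belt slackened after noting its tension. Play, roughness or clicking calls for new bearings.
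3. Measure runout just below the chuck and on the spindle itself. A true spindle with an eccentric shaft implicates the chuck, while spindle runout calls for a new assembly.
4. Inspect for damaged belt teeth, loose pulley or housing screws, and a rubbing cover.
5. Refit the cover and count the ticks at 50 and 100 rpm. One per revolution suggests a spindle or pulley, one per belt circuit suggests the belt, and faster or irregular ticks suggest a bearing.

Send us the model, serial number and readings now to confirm parts availability, and request a quote for a complete spindle assembly, collet and belt. The assembly is easier to fit accurately than separate pressed bearings. Ask about a one-off service visit too, and use it if the fault remains after a week. Do not try to straighten the spindle.

After repair, repeat wobble, verticality, centring, paddle height, speed and vibration checks at all six positions, plus the prednisone performance test if your procedure requires it. Aim to finish a week before the study, reserve another qualified bath as a fallback, and review any results generated since the move.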